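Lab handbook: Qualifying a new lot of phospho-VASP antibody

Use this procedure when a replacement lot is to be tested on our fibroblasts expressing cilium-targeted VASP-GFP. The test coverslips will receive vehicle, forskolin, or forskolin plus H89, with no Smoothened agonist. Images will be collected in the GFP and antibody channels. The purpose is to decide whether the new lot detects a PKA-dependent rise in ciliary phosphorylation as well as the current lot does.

Imaging alone answers this question. Gli1 measurements become necessary when a dim reporter is used to judge a Smoothened mutant, since a mutant can suppress it without activating transcription. Results on that differ between labs, so anyone scoring mutants should check both readouts in their own cells. A lot test infers nothing about Smoothened or transcription.

1. Titrate forskolin to an intermediate response with the current lot, so that saturation does not conceal differences. A working starting condition is 100 nM for 15 minutes.
2. Prepare all three treatments for each lot, and image them with identical settings so that they can be compared.
3. Segment cilia on GFP, which finds them regardless of phosphorylation.
4. Subtract nearby background from each channel, then divide phospho-VASP by GFP to allow for differences in reporter amount.
5. Confirm that forskolin raises the ratio and H89 blocks the rise, which supports its dependence on PKA.

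Accept the new lot if it separates the treatments as clearly as the current one.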